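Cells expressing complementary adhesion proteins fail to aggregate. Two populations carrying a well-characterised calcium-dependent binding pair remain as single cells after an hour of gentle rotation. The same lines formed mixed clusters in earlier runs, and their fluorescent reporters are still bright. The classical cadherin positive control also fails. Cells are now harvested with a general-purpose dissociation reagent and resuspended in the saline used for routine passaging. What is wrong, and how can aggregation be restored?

The most likely problem is that the cells have no calcium. Passaging saline is usually calcium- and magnesium-free PBS, and the failure of the cadherin control points to a shared handling fault. The harvest may compound this, because trypsin and similar proteases readily digest cadherins once EDTA has removed their calcium. Bright reporters do not show that the surface proteins are intact.

To restore aggregation, change both steps:

- Resuspend in HEPES-buffered HBSS containing 2 mM CaCl2. Avoid adding calcium to PBS, where it can precipitate.
- Harvest with enzyme-free buffer or 1 mM EDTA, then wash out the chelator. For classical cadherins, 0.01% trypsin with 1 to 2 mM calcium and no EDTA also preserves them, provided it is stopped with soybean trypsin inhibitor. Other adhesion proteins may not be protected this way.
- Mix the populations 1:1 at about one million cells per mL in total. Rotate 0.5 mL per well in a BSA-coated 24-well plate at 70 to 80 rpm and 37°C for 30 to 60 minutes. Start from single cells, and add about 10 µg/mL DNase I to prevent false clumping.

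The quickest way to separate the causes is to harvest the cadherin control by both the current and the enzyme-free method, then test each with 2 mM calcium or 2 mM EGTA. If calcium rescues both harvests, the saline was responsible. If it rescues only the enzyme-free cells, the dissociation reagent is also stripping the proteins. Neither should aggregate in EGTA.

If the current reagent must be used, let the cells recover for a few hours in complete medium on a non-adherent surface, then gently disperse them before the assay. Should aggregation still fail, check viability and surface expression by flow cytometry, confirm the temperature and rotation speed, and thaw earlier passages if expression has fallen.

Image the clusters directly in the well, since pipetting can break up weak aggregates and make a successful run look negative.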